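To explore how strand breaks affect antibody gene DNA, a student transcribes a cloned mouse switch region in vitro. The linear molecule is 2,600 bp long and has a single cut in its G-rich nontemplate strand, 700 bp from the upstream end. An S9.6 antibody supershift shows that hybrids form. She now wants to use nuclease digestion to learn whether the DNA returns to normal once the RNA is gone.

The cut gives the displaced strand a free end. In an intact R-loop, that strand is tethered on both sides and readily reanneals, which is why RNase H normally abolishes S1 sensitivity. A free flap can instead fold, probably into hairpins.

Call the total length L, the cut position n and the hybrid length h. RNA covers the template from n to n + h. Removing it while the flap remains folded leaves that interval single-stranded, so S1 can now sever the molecule.

The upstream product ends at the cut, giving a discrete 700 bp band. The downstream product measures L − n − h, giving a smear near 1,700–1,800 bp if hybrids span 100–200 nucleotides.

She should therefore apply both enzymes at once, before gaps can close, at an S1 dose that nearly spares nicked, untranscribed DNA. Omitting the nick, transcription or either enzyme should weaken both products on a native gel. Loss of the supershift independently verifies RNA removal. Since the model comes from a single region, these comparisons must establish whether it fits hers.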